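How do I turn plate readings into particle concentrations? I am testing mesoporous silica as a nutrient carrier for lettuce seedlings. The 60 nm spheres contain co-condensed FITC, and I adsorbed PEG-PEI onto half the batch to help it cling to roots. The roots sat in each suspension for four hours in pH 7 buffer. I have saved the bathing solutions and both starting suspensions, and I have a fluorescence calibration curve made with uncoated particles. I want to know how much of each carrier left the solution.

Best answer: Your existing curve could tell you that the roots removed most of the coated carrier even if they removed none. Adsorbed PEG-PEI can make this kind of silica roughly 5 to 20 times dimmer in neutral buffer. For small spheres, plan for the upper end.

You might expect a positive coating to repel protons and brighten fluorescein, but surface charge does not tell you what the embedded dye experiences. PEI may trap protons around it, although amine quenching and dye loss are also possible. The evidence for the range is thin, so measure your own material.

1. Put bare particles through the same incubation and washes as coated ones, using a fresh portion if necessary. Keep the supernatants and check them for lost dye.
2. Read both at equal silica concentration, with one gain that covers both. Calculate relative brightness as R = (coated − blank)/(bare − blank).
3. Make a separate dilution series from each starting suspension. Use buffer that has bathed untreated roots for the dilutions and blanks.
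4. Add NaOH to a final 1 M in samples, standards and blanks, and rock them overnight. This dissolves the silica and releases the dye into a common alkaline environment.
5. Read everything together at about 490 nm excitation and 520 nm emission. Calculate concentration as (signal − blank)/slope, using that formulation's own slope, and subtract it from the starting concentration.
6. Digest the pair from step 2 as well. If R recovers towards 1, the dye's surroundings probably caused the dimming. A remaining gap suggests dye loss.

Steps 3 and 4 matter most. Remember that digestion measures total dye, including any that leaked into the bath. If you also image the roots, do not turn intensities into uptake ratios, even with R, because pH inside cells changes brightness again. Confirm uptake with a pH-insensitive label or a label-free method.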